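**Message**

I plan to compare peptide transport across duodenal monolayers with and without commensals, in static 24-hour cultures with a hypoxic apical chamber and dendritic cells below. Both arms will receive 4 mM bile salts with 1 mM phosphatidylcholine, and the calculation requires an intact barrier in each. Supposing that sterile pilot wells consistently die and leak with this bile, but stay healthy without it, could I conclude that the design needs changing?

**Reply**

You would be rejecting a condition using a stripped-down culture, which misleads when the verdict is transferred to a hardier, more natural preparation. Dish-grown heartworm larvae, probably through frailty, succumb to drug levels that larvae from animals tolerate. Likewise, bile can destroy sterile hypoxic monolayers yet spare colonised ones, so sterile wells shouldn't set the dose for a purely colonised model.

Your calculation, though, needs the sterile arm intact, and the pilot tests that very arm. Commensals may well protect the other one, but you would still have only half a comparison. So yes, accept that result as it stands and revise the design.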